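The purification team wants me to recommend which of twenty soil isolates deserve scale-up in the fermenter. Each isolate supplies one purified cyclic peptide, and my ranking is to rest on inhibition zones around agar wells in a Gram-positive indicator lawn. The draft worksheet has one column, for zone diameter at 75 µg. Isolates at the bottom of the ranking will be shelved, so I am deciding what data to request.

I should request 0.05, 0.5, 5, 50 and 100 µg per well for every peptide, using equal volumes diluted from one stock each. The single column could shelve a good producer, because at least one cyclic peptide antibiotic works at a low dose and leaves no zone at tenfold its optimum. That is unexplained, and only our own dilutions will show whether it affects these candidates. Where zones fall with dose, I will ask for intermediate doses to establish both limits of activity. I will rank from the complete series and shelve no isolate for a high-dose blank alone.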